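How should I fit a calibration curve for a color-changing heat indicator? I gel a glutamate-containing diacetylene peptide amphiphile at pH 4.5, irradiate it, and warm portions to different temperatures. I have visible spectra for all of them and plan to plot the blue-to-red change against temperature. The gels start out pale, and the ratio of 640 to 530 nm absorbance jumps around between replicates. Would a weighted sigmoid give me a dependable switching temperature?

Fix the pale starting color first, because weighting cannot rescue a ratio of two tiny absorbances. Acid gelation may be limiting your polymer, since removing charge can apparently pack diacetylenes in a less reactive orientation. Make a salt-free 5 mM sample at pH 7 and irradiate it even though it is liquid, alongside samples at pH 5 and 9. Pick the largest integrated absorbance between 400 and 700 nm at equal exposure, as neutrality is only a thinly supported first guess. Prepare the indicator that way, repeat the heating series, and then fit.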